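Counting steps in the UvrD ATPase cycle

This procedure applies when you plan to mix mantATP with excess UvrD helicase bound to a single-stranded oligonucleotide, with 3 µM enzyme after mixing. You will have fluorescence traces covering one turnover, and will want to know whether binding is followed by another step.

Reporting "binding only" from a single rise could omit a real step.

1. Confirm hydrolysis, since inactive enzyme can lose phases.
2. Measure mantADP's Kd for UvrD-DNA, because product retention is about 3 µM/(3 µM + Kd).

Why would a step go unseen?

Departing product might cancel a rise, or the label might be insensitive. Neither explanation is settled, and the limited evidence comes from PcrA, so check UvrD directly.

3. For a second view, try another hydrolyzable analog whose diphosphate stays bound.
4. Place any slow phase before cleavage only if it persists with identically labeled ATPγS, with hydrolysis verified as negligible.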